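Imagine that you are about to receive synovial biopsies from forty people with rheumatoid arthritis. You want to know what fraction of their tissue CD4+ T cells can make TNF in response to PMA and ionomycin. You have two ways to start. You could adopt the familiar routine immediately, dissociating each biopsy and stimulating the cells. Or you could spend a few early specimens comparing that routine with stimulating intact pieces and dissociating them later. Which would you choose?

Every dot on your cytokine plot will be a cell that has been through two treatments, enzymes to free it and hours of stimulation to fill it with cytokine. Habit puts the enzymes first. Yet in mouse dura, immune cell viability is substantially better when the tissue is stimulated whole and digested later. We can't assume that human synovium behaves alike, but it is a risk worth checking with irreplaceable biopsies, so take the second option.

Split a few specimens into pieces matched by weight. Run both orders together, with the same reagents, unstimulated controls and counting beads. Remember the cells that crawl out into the medium, and put them back with the digest before staining.

Now, what do you compare? Count live CD4+ cells and examine their TNF signal. The live percentage alone can fool you, because it climbs whenever dead cells get washed away. If intact pieces give you more live cells and equally good staining or better, use intact pieces. If it's a draw, use either. If suspensions win, keep the familiar routine.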